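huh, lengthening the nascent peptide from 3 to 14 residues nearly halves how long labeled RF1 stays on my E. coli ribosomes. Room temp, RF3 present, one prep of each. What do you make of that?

It could well be real. Near 20°C, freshly terminated ribosomes appear to need a slow activation step before they rotate and let RF1 go. RF3 doesn't speed it up, but a longer peptide may, so it's my first suspect if your dwells last tens of seconds. A 14-residue chain reaches the tunnel constriction while a tripeptide barely enters the tunnel, though the step's physical cause is unknown. With one prep of each, I'd also consider these:

- The preps or sessions may differ. RF3 activity and nucleotide composition can shift RF1 dwell times, and activation is so temperature sensitive that about two degrees could explain your gap. The longer construct also has more chances to stall, adding brief RF1 visits to ribosomes that never reached the stop codon. Remake both and measure them side by side with one factor mix at a controlled temperature.
- Sequence may matter more than length. If the last two residues, P-site tRNA, stop codon or following base differ, match them. With only three codons, the Shine-Dalgarno sequence may also still be paired with the 16S rRNA, which you can test by weakening it.
- The longer peptide may be released faster. Release normally takes under a second, so this matters only if your dwells are short or hydrolysis is unusually slow. A peptide release time course would tell you.

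The quickest check is to plot survival curves from the data you have, separating first binding events from rebinding to ribosomes that have already released their peptide. Rebinding skips activation, so a change in that step should affect only first bindings. A shift of the whole curve suggests a changed rate, while the same two rates in different proportions suggest a different mixture of complexes. Compare both with the dye's bleaching time, since bleaching would compress the true difference.

Next I'd run three independent preps of each, titrating RF3 from zero and using time-lapse illumination for the long dwells. A gap due to activation should persist at saturating RF3, while one due to RF3 binding should close. If the effect holds up, try lengths of 3, 6, 10 and 14 with identical endings to see where it sets in.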